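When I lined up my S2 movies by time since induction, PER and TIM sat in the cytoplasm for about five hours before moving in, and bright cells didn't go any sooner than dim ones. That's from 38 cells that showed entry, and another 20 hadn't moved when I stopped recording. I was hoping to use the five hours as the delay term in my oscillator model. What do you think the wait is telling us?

It could be a cytoplasmic timer involving progressive phosphorylation, or slow import, since some S2 sublines seem short of importin alpha 1, which brings in TIM and PER. Your brightness result argues against a concentration threshold but could fit either. Film cells cotransfected with full-length importin alpha 1 or empty vector. If importin shortens the wait, import capacity contributes, and that bottleneck need not apply in flies.

Five hours probably underestimates the typical wait in your cells, because it omits the 20 that were slower or would never enter. Include them as censored observations in a Kaplan-Meier estimate, retest brightness across all 58, and record for several hours longer next time.

Your figure also includes the time needed to make the proteins, so realign each cell to its first detectable fluorescence. Treat that distribution as provisional until checked against pacemaker neurons, and use it for the nuclear entry step alone, since the full feedback delay also includes synthesis and repression.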